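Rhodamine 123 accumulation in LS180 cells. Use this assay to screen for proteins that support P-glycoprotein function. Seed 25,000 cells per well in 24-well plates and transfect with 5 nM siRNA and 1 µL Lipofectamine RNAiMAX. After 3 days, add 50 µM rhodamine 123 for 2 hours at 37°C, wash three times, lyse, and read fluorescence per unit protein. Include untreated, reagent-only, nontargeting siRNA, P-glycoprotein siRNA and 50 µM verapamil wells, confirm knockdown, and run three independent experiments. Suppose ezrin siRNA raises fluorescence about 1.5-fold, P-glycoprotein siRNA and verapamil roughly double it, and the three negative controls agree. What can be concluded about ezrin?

Let's start with the direction. P-glycoprotein exports rhodamine 123, so less pumping means more fluorescence. Both positive controls give us about twofold, and ezrin siRNA takes us roughly halfway there.

Could we instead be seeing dye leaking through damaged membranes? The reagent-only and nontargeting wells match untreated cells, so transfection itself isn't doing that. We would need substantial damage specific to ezrin siRNA, and leaky cells tend to lose mitochondrial potential and release dye during washing. That makes leakage an unlikely source of a 50% rise.

Could the siRNA be hitting something else, or changing uptake? A nontargeting sequence cannot exclude that, although ezrin's role in linking membrane proteins to actin makes an effect on the pump plausible. We can tighten the attribution with a second sequence and by checking that ezrin knockdown adds little on top of verapamil.

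With knockdown confirmed, we can conclude that ezrin is a credible hit that likely supports P-glycoprotein-mediated efflux in LS180 cells. We can't yet say whether it affects the pump's abundance, surface localization or activity, or that it accounts for exactly half of transport. Comparing total and surface P-glycoprotein would be our next step.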